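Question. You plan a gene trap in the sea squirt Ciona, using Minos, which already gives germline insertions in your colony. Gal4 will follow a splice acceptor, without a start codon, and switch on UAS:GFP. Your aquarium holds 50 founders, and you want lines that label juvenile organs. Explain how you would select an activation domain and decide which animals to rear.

Model answer. Whether the transposon works in this animal is not at issue, because it already integrates in the colony's germline.

The vulnerable point is that the activator exists only as a chimera, dosed by a host gene. Attenuation is a sensible protection where a protein is overproduced, but where it is sparse and hampered, attenuation probably just hides the signal.

Gal4-FF is the attenuated candidate, and can cause small zebrafish screens with this architecture to fail completely. The same is plausible, though unproven, in Ciona. Trapped genes would then be scored as negatives, and a season's rearing wasted.

I would begin with Gal4-VP16, since its toxicity on overexpression has not been evident in zebrafish trap fusions. Any weaker domain would go into an otherwise identical vector for comparison before rearing. I would inject eggs with equal amounts of each, with and without transposase mRNA, then image at the same stage and settings while scoring normal development. A sound vector should give clear, transposase-dependent fluorescence. I would reject any version dimmer than Gal4-VP16, and stock the aquarium with the brightest normally developing animals.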